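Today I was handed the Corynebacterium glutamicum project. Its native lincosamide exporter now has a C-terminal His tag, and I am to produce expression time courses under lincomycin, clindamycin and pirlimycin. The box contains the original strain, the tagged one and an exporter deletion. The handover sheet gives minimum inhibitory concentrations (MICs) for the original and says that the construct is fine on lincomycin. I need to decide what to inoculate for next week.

Above all, I need MICs for all three strains on all three drugs in the same run. I would like to trust the lincomycin note, but a tag can pass on one analogue and lose eightfold on the next. I have no good evidence on how common that is, so I will check.

I will use doubling concentrations between the deletion's MIC and twice the original's. Then I can tabulate original/tagged for loss and tagged/deletion for remaining protection, repeating anything that differs by only one dilution.

What if clindamycin resistance is down? I only need an expression reporter, so I can carry on provided every drug leaves a wide gap above the deletion. If that gap nearly closes, I will redesign the tag.

I cannot take doses from the handover sheet, since they might arrest a weakened strain. I will try fractions of each tagged MIC, and pick time-course conditions from growth curves and pilot blots. If we add mutations later, their baseline must be the tagged strain too.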